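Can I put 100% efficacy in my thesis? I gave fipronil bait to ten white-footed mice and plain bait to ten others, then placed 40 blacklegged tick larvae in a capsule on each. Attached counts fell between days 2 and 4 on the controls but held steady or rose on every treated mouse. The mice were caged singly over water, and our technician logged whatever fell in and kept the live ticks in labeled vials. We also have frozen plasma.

Those counts cannot support 100%. Microscopy misses many larvae that feed successfully. On treated mice, dead larvae remain attached, and late or newly visible larvae offset those that leave. A steady count can therefore hide completed meals. When protection is incomplete, subtraction may overstate efficacy by roughly ten to twenty points. The evidence for that size is thin, so compare both calculations on your own mice instead of applying a correction.

Your answer is in the technician's log and vials.

1. Check that the water was searched from the day of infestation, twice daily through day 4, and longer if live larvae were still feeding.
2. Total the replete, meaning fully fed, larvae for each mouse. Keep flat larvae separate, and confirm that every control produced replete ones.
3. Calculate efficacy as 100 × (C − T) / C, with C and T the mean replete counts per control and treated mouse.
4. Keep the replete larvae for about eight weeks, then recalculate with molted nymphs per mouse to capture later losses.
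5. State how many mice yielded any replete larvae. Your sample size is ten per group, and one mouse that ate little bait could produce all the survivors.
6. Assay fipronil sulfone in every treated mouse's plasma, and compare it with that mouse's replete count to locate the protective level.
7. Compare the fraction of applied larvae accounted for in each group, because unequal losses can bias the estimate.

Use your microscope observations only as supporting evidence that larvae died in place. If the log and vials prove unusable, write that there was no net detachment from treated mice and that completed feeding was not measured. Do not claim 100%, even with a footnote. In either case, a capsule experiment does not establish how the bait will perform in the field.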